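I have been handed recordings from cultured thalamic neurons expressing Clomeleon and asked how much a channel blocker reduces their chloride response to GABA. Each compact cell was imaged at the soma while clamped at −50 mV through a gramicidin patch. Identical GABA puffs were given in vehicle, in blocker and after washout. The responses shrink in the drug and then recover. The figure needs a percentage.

A hasty percentage can mistake a change in driving force for a change in channel block. That happens when a blocker depolarizes a neuron and draws chloride in through the remaining routes, sometimes enough to raise the signal. With voltage free to move, I would want a low-chloride repeat and a voltage recording.

These somata were held at −50 mV throughout, though, so the drug could not depolarize them. I will do the usual calculation, measuring each calibrated response from its preceding baseline and reporting 100 × (1 − drug response/vehicle response) for each cell.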